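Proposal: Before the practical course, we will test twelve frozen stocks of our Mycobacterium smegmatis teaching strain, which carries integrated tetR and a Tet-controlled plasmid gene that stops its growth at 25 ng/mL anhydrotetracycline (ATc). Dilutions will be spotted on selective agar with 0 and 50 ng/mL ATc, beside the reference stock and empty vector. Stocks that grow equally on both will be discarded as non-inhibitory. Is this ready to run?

Review: I paused at a negative call resting on one inducer concentration. A fixed input can leave a new target below its response threshold, so that weak activity reads as none. In Tet screens this happens because ATc may only partly relieve repression, and an unfamiliar gene may need more protein than the induced cells make. Such screens also need a transformation into cells without TetR.

That error requires a target whose threshold might lie above the test, however, and there is none here. Every tube should hold the same strain, which responds to half the proposed dose. If the reference stops growing and another stock on that plate carries on, that stock no longer behaves as it should. Run the test as written, and discard those that fail.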